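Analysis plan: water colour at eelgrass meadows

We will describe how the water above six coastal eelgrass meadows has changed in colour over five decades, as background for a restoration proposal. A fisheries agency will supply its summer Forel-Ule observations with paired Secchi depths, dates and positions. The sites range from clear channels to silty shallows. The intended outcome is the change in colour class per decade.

Rationale. Old colour series can lack classes 12-21 for years even in turbid water, so an immediate fit could confuse altered practice with browning. The evidence is limited, and we will check this series directly.

Screening. After deleting values outside 1-21, we will list for each year the number of samples with Secchi depth at most 2 m and the number of those scoring 12 or higher. Years with few turbid samples will be considered uninformative.

Interpretation. If high classes occur throughout, we will fit all years. If they are nearly absent for years despite many turbid samples, we will date their consistent appearance and request the agency's equipment records. Infrequent use of the upper, Ule, set and formerly greener water are both possible explanations, which the counts cannot separate.

Reporting. Excluding such a period might remove real change and would not validate later readings. Unless records establish the sets used, we will therefore publish slopes both with and without the entire period, and declare the trend across its end unresolved.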